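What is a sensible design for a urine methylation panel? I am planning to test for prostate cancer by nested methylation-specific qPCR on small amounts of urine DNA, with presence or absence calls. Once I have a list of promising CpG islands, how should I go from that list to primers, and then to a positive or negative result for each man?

Two assays on different regions and strands of one CpG island often detect different patients when the input is a small amount of urine DNA. This happens in both first-void urine and urine collected after a rectal exam. Some pairs overlap almost completely, but picking your best assay and assuming that it speaks for the island is unsafe.

The reason is unsettled. Parts of the island may be unequally represented in the sample, or methylation may be patchy, and a second region would help in either case. Sporadic signal from incomplete bisulfite conversion is another possibility, and would add little diagnostic value.

Here is how I would build it:

1. Design two assays for every island, on different regions, with one targeting the forward strand and the other the reverse. Keep outer primers under 200 bp apart.
2. Run both on each man's DNA, using 10 ng per conversion.
3. Merge them into one result. Amplification in either makes the island positive, and you keep the stronger signal. This is where you gain sensitivity, by a few to about 25 percentage points over the better assay alone.
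4. Budget for more positives in biopsy-negative men. Specificity drops by up to about 20 points, though usually far less. For an individual island the gain usually outweighs the loss, while the benefit across a whole panel is unmeasured.
5. For any pair that disappoints, compare the share of cases added by the second assay with the share of controls added. Keep it where those cases are worth the false positives. This works whatever the cause of the disagreement.
6. Add up each man's positive islands, counting an island once even when both assays amplify.

Choose the smallest island count that reaches your target specificity in biopsy-negative men, and report a man as positive when he meets or exceeds it.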